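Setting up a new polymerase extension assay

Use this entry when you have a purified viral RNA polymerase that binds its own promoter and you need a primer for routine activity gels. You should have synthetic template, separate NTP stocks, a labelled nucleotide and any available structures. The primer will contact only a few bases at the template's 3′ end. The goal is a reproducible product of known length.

1. End the primer opposite the template base occupying +1, the incoming nucleotide site, before initiation. Further matches look more stable, but the protein may hide those bases. With no structure, try two and three matches on one primer body.

2. Omit the NTP complementary to the +1 base, if extension is still possible. Treat any band as provisional, since an overlong overlap can work weakly here.

3. Restore that NTP, then test all four. Shorten the overlap if the product is lost. This step matters most, because the NTP probably displaces poorly seated primers.

4. Run a primer-free reaction and one with a dinucleotide complementary to template bases 1 and 2. Active enzyme may make nothing unprimed, so the dinucleotide is the better activity check.

5. Withhold one NTP to confirm the register. Expect primer length plus last position copied minus overlap, with possible misincorporation bands about two nucleotides higher.

Repeat this for each enzyme, since the supporting evidence is qualitative and narrow. Influenza polymerase seats its template one position deeper and accepts capped primers with either ending. Long preannealed duplexes are not covered.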